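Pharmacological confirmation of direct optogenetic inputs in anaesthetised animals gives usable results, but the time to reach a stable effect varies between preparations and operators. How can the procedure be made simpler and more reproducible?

I would standardise drug access and use a single application of TTX alone. Much of the variation in timing comes from diffusion through the meninges and tissue, and dilution by CSF.

The slice test is TTX to block spikes, with 4-AP to restore release from ChR2 terminals. In cortex in vivo you can usually drop the 4-AP, which is a convulsant. Under strong light, indirect EPSPs vanish in TTX while direct ones persist, presumably because the opsin depolarises terminals enough by itself. If a known direct input fails, check light and expression before adding 4-AP.

- Fix the craniotomy size, remove the dura consistently, and build a cement well holding a set volume, such as 100 to 200 µl. Keep agar thin and uniform.
- Use warmed, single-use aliquots, drain the well first, and refresh on a timer.
- Pilot the dose at your recording depth. Slices typically need 1 µM TTX, but start at 1 mM on the surface.
- Define readiness by the effect: no spikes to current injection, no up states, and any remaining EPSP stable within about 10 to 20% for five minutes.
- Keep light power and duration fixed, starting with 2 ms pulses at about 20 mW in a 400 µm spot.

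Below a few hundred micrometres, local pressure ejection with a dye is usually faster, although it risks the seal. If you need many cells per animal, classify them by latency, jitter and train following, and validate those criteria pharmacologically on the last cell. Pool about 15 tested cells per pathway to set the latency cutoff, typically near 5 ms at this power. Keep using TTX if direct and indirect latencies overlap substantially.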